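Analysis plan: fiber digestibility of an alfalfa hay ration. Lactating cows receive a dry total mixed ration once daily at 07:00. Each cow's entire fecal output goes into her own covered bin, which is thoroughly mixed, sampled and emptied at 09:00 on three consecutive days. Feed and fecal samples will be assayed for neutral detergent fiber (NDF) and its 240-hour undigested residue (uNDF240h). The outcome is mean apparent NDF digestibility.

We will use the 09:00 samples as collected and apply the standard equation to dry matter concentrations: digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]. Collection time matters for fresh grab samples, which tend to read low 0–4 hours after morning feeding and high near 12 hours, making hour 8 or a 12- and 24-hour pair preferable. Here, each sample comes from a full day's mixed output and already spans that cycle. Results will be averaged within cow, then across cows.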